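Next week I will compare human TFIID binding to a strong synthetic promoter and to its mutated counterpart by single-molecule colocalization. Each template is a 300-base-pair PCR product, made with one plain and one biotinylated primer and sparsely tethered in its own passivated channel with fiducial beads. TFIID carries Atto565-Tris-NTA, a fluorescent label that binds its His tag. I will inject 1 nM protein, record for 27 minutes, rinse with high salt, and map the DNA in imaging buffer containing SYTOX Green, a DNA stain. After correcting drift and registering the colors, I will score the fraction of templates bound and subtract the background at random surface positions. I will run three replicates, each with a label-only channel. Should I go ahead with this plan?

What the camera records is an Atto565 spot at a position that later lights up with SYTOX Green. Can a map made afterward be trusted to locate the templates present during binding? Biotin tethers and a 300-base-pair duplex both withstand high salt, and the beads allow correction for movement during the rinse. The DNA is only about a hundred nanometers long, so bound protein stays within the same diffraction-limited spot. With sparse tethering, assignments should be clear.

Could the detection of DNA change what TFIID does? An intercalating stain distorts the helix, but this one arrives after recording ends. During binding, the templates carry only biotin, so there is no DNA-bound dye to attract or obstruct the protein. High salt weakens staining, but mapping takes place back in imaging buffer. Both templates are the same length and should be found about equally well.

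Does a spot really mean TFIID, given that its label is noncovalent? Tris-NTA grips a His tag through three nickel centers and typically stays attached for tens of minutes or longer. Some label may dissociate or bleach over 27 minutes, lowering the apparent bound fraction. However, the same labeled protein enters both channels, so this should not create a promoter preference. Free label sticking to DNA or the surface would show up in the label-only channel.

What about TFIID sticking where it should not? Random positions estimate chance landings on the surface, while the mutant measures binding to ordinary DNA, ends and tethers, all of which the two templates share. Sparse DNA is also unlikely to deplete a 1 nM solution appreciably. A difference that survives background subtraction in three replicates would therefore point to the mutated bases, which is the comparison you want.

Yes, go ahead as planned. I am fairly confident that this design will give a sound comparison of TFIID binding to the two promoters.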